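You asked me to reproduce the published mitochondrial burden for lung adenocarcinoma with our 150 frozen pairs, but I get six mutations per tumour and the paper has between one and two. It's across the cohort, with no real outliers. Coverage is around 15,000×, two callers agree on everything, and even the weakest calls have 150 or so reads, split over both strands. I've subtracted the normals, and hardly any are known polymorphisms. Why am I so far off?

My best bet is that your cutoff is too low and is admitting artefacts. At 15,000×, 150 reads is an allele fraction of 1%, whereas published burdens often use 3–5% or higher. Depth doesn't remove systematic errors, which can fool both callers, appear on both strands and fall just below the cutoff in the normal.

Find the cutoff behind your target figure in its methods or supplementary variant table, and refilter your existing calls. Plot mutations per tumour at 1%, 2%, 3%, 5% and 10%. If you land between one and two at their threshold, you've reproduced the result. Match their counting rules too, since they may have excluded indels, the control region or homopolymers, or reported a median.

Then compare the substitution spectrum at 1–2%, 2–3% and 3–5% with that above 5%. Outside the control region, real mtDNA mutations are mostly G>A and T>C on the reference strand. Weakening of that bias and rising transversions, especially T>G, point to artefacts, though the pattern can vary by workflow. Lots of C>A/G>T suggests oxidative damage during library preparation, so apply a read-pair orientation filter. If the same sites recur across patients, suspect alignment errors or nuclear copies of mtDNA, and use a whole-genome reference and a panel built from your 150 normals. Also check raw counts in each matched normal, because an inherited heteroplasmy just below the calling threshold survives subtraction. Cross-contamination is unlikely with so few known polymorphisms.

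If it's still unexplained, run some of their samples through your pipeline, if accessible, to separate analysis from cohort differences. Report the burden at their cutoff and at 5%, lowering ours only if every added bin has the expected spectrum. Abnormal bins may contain real mutations, but label them unresolved. If we need them, validate a subset with independent, error-corrected libraries.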